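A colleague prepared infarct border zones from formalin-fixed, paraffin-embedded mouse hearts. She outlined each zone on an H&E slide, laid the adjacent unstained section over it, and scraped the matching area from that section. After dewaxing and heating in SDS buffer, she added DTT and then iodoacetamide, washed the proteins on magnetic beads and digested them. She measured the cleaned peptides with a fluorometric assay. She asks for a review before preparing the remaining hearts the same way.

Her preparation is appropriate, and she can continue with it.

The point worth checking whenever H&E appears in a bead digestion workflow is whether stained tissue enters the tube. If it does, reducing and alkylating in the crude lysate can remove much of the peptide yield, probably because eosin is present. In that situation the proteins should be washed on the beads before they meet DTT and iodoacetamide.

Here the H&E slide served only as a map. The tissue she lysed came from the neighboring unstained section, so her extracts contain no eosin. Fixation and paraffin embedding do not by themselves call for a different order, and there is no reason to repeat the finished samples or spend sections testing an alternative.

For the remaining hearts, she should reduce and alkylate in the lysate, perform the SP3 washes, digest and clean the peptides exactly as before. She can then use her peptide measurements to load equal amounts and proceed with the planned analysis of the border zones.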